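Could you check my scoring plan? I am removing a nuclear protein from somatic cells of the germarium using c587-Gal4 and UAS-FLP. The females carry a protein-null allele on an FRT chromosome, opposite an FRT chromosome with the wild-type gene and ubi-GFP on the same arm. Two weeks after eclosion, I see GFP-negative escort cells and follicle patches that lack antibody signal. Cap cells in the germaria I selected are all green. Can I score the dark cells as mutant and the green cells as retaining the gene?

Yes, score them by GFP in the standard way. The reporter becomes a poor guide with c587 when the driver expresses a hairpin, because Gal4 activity too weak to show as UAS-GFP may still silence the target in cap cells. Your cells lose the gene by recombination, and ubi-GFP travels on the same arm as the functional allele. Even if a trace of FLP produced a mutant cap cell lineage, that lineage would lose its marker too.

Use a DNA stain to find every nucleus, and follow each through the stack before calling it GFP-negative. Count both bright and moderately green cells as retaining the gene, since twin spots carry two marker copies and unrecombined cells carry one. Then compare mutant cells with green cells of the same type and stage.

Prepare control clones with a wild-type FRT chromosome in place of the null, and score them at the same age. Your antibody staining already shows that the protein has cleared from the clones, so you can proceed to the phenotypes.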